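A soil scientist would naturally assume that rinsing salt from a mineral fraction, after separating it in a dense sodium solution, removes only salt. Yet organic carbon leaves too, probably as dispersed particles and dissolved matter. Different soils lose different shares, so the totals fall and the comparison between soils shifts.

In general, a cleanup cannot be trusted to take the same portion of the target from every sample.

Exercise.

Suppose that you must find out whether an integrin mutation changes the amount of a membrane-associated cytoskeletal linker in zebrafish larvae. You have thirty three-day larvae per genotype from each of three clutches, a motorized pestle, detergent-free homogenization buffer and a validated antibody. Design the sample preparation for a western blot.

Solution. The tempting step is to spin out debris. That is your rinse, with the linker as the carbon and the genotypes as the soils, although here the loss would go into the pellet. If the mutation loosens the linker's anchorage, the mutant supernatant will read relatively high. If it traps the linker on heavy material, it will read low. Either could be mistaken for altered synthesis or turnover.

Whether this happens in larvae needs checking. In worms homogenized without detergent, a mere 1,000 rpm can make redistribution look like a twofold loss, so handle the spin as a fractionation.

Homogenize both genotypes alike, and boil an uncleared portion in SDS sample buffer to measure abundance. Spin the rest, recording the g-force. Resuspend the pellet to the supernatant's volume and load equal volumes, since equal protein masses would distort the proportions. From the pellet and supernatant signals, calculate P/(P + S). A changed share with an unchanged total means redistribution.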